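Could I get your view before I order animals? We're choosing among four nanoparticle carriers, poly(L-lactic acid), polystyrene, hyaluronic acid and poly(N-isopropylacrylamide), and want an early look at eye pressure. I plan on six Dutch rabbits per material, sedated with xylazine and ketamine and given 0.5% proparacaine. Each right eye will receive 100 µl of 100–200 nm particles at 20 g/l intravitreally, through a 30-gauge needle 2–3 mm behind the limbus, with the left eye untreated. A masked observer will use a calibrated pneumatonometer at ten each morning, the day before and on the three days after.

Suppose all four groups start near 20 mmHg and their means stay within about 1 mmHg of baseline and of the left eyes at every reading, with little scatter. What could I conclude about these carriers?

Let's ask how a flat trace could mislead us. The left eye gets no needle, so it cannot separate injection effects from particle effects. Adding 100 µl to roughly 1.5 ml of vitreous will raise pressure sharply, but that usually settles within an hour, and a 30-gauge track seals quickly. To hide a particle effect, leakage or injury would have to lower pressure by a matching amount on all three days, with little scatter, across four different materials. That is very unlikely. A vehicle group would matter much more if we had seen a change.

The other blind spot is timing. Daily readings miss the immediate spike, and three days cannot reveal slow outflow obstruction or the effects of polymer breakdown. That limits the scope of our claim without undermining the measurements.

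We could conclude that none of the four carriers, given once at 2 mg per eye, appreciably changed intraocular pressure at one to three days in these rabbits. The design is reasonable for that early look, and all four would pass. Pressure would give us no basis for ranking them, and inflammation, retinal toxicity and longer-term tolerance would still need their own assessment.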